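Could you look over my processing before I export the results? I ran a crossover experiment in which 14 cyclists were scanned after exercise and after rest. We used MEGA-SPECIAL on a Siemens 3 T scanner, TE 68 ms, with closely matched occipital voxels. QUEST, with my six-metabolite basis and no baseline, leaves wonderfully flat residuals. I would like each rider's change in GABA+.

Hold the export. That flatness may mean GABA has expanded over co-edited macromolecules and an adjacent 3.2 ppm feature, whose fluctuations would enter your change scores.

Check this directly, since evidence for your sequence is thin: display the GABA curve against each condition's average spectrum. If it covers 3.2 ppm, constrain its width and refit with a stiff baseline and a 3.0 ppm macromolecule Gaussian (two protons, 14 Hz at half maximum). Export their summed GABA and macromolecule amplitudes once both avoid that feature, even if residuals grow. Fourteen riders are too few for validation against grey matter fraction.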